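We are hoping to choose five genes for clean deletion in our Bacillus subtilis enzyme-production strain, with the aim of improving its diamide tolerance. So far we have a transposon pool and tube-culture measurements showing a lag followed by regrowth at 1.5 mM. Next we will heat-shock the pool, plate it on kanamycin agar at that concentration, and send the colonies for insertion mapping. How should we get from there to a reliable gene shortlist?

Lag followed by regrowth probably arises because the cells jointly consume the diamide. Lone cells on agar are continually resupplied, so 1.5 mM could leave you nothing to map.

First try fresh plates around a tenth of that, at 0, 40, 75, 150, 225 and 300 µM, under your actual heat-shock, antibiotic and inoculum conditions. The ratio is only a guide for your strain, and a twofold miss can mean satellites or no growth. Screen where colonies stay discrete and satellite-free for 40 hours. Then map the picks that beat the parent in broth, and choose your deletions from those.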